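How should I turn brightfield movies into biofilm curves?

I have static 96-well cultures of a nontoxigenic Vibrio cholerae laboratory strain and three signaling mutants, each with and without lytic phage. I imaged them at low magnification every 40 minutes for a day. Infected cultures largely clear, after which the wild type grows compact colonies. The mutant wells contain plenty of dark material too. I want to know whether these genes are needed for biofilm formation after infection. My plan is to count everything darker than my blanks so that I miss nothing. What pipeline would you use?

Accepted answer: Your larger risk is counting too much. After lysis, cells that cannot make matrix can form big aggregates that are absent from wild type. These could supply most of a mutant's signal, hiding its defect or even reversing the ranking. Neither blanks nor uninfected wells can be relied on to reveal them.

The essential step is to repeat the plate with a strain lacking essential matrix synthesis genes, such as a vpsL deletion, with and without phage for the full day. Your signaling mutants cannot fill that role. Anything this null strain forms should be kept out of the biofilm score.

Next, find candidate objects. Invert each frame, normalize local contrast, blur with a Gaussian, apply a single fixed threshold, and median-filter the mask. Plot connected-component areas over time for the infected null and for wild-type colonies. Look especially at the large end, since deleting specks will leave the aggregates untouched.

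Pick an upper area limit above mature wild-type colonies and below the aggregates, and use it on the entire plate. Biomass is the sum of inverted intensity within the objects that remain. Plot the rejected aggregates as a phenotype of their own.

Before locking the settings, try wells you set aside. The infected null should be close to zero, while fused wild-type colonies and tiny mutant colonies should still count. Shift the limit up and down to see that your conclusion holds. Then check the strain order with a matrix stain or gene reporter, since removing mutant objects by design does not demonstrate a defect.

Size cannot separate confluent films or overlapping size distributions, so label the matrix in those cases. For very large genuine communities, also replace local normalization by fitting a Gaussian mixture to the intensities and subtracting the lowest component mean before the fixed threshold. The filter rests on just one host and phage pairing, so check your null wells to see whether your phage calls for it.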